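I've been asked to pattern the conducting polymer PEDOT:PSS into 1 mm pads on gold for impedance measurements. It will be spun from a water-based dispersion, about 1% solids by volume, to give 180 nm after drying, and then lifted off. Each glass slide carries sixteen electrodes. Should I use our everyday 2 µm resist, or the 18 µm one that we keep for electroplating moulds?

Most people would first ask whether the coating solvent dissolves the resist, but mine is water, which both resists tolerate.

What holds my attention is how little of the material I apply will remain. When a layer is mostly solvent, a barrier that towers over the finished film may spend most of the drying time beneath the surface. By the time it emerges, the material is probably too stiff to part, and what should be islands are joined to their surroundings.

Dividing 180 nm by 0.01 gives 18 µm of liquid. The plating resist would stand clear almost as soon as drying began, whereas the everyday one would stay covered until about nine tenths of the volume had gone. Stripping might then tear the pads, and I could mistake the high impedance of half-bare gold for poor polymer.

For spin-cast Nafion, limited experience favours 15–20 µm resist, around a hundred times the dry film, because deep wells leave the pads separate. Whether my polymer needs the same is only a suspicion, but I have no grounds to trust a tenfold margin.

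I'll start with the 18 µm resist on a coupon, with a 2 µm coupon beside it to settle the question. After confirming that both strip, I'll count missing and bridged pads, profile the edges for rims, and measure thickness inside the openings. If polymer spans even the tall walls, I'll deposit less before I consider lowering them.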